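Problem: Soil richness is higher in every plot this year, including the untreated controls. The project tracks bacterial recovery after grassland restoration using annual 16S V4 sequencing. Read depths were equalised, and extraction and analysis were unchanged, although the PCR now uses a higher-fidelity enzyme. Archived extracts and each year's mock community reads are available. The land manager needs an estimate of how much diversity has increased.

Possible cause: The new enzyme may form more chimeras, the hybrids produced when partial amplicons prime on related DNA. Better fidelity is no guarantee against a severalfold rise. Denoising largely erases differences in base errors, whereas chimeras that escape the caller are counted as extra taxa, even at equal depth.

Check: Derive every two-parent hybrid from the mock's reference sequences. In each year's mock reads, before chimera removal, mark those at least three bases closer to a hybrid than to any reference. Divide marked reads by total reads and multiply by 100. Then see how many survive your pipeline, since its removal percentage alone can hide poor detection. Confirm by amplifying the mock and identical soil extracts with both enzymes at the usual and lower cycle numbers. The gap in soil may differ from that in the mock, so do not subtract it as a correction.

Remedy: Pick one enzyme on measured chimeras, denoised errors and yield, and minimise cycles. Reamplify both years' extracts under those conditions, reset the quality baseline, and only then estimate the change in richness.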